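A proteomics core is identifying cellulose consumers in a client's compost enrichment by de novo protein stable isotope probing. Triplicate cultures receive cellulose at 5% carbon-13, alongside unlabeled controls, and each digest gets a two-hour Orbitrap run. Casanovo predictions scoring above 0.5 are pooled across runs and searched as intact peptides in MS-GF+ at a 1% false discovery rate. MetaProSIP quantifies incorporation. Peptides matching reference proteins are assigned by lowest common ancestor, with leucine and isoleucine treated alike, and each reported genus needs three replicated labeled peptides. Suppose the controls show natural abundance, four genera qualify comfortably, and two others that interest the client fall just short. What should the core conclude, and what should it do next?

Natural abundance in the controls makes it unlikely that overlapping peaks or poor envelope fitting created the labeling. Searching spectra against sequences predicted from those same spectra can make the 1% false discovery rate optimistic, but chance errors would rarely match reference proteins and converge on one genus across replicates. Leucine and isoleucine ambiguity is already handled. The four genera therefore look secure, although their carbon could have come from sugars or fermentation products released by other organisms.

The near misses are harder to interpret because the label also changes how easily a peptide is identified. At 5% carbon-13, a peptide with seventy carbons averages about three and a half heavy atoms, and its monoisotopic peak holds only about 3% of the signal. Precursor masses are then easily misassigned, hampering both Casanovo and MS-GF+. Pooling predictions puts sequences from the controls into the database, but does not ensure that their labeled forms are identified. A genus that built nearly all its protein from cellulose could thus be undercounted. Those control identifications are only useful if they are correct, so what else is competing for their spectra? Predictions scoring as low as 0.5 probably include near-correct sequences of the right mass. Having been fitted to the data, these could beat both the decoys and the real peptide, then disappear at the taxonomy step. A genus could fall short that way in labeled and control runs alike, and only a new search without those rivals would recover it.

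One might expect a smaller database to cost identifications overall. In the limited testing done so far, however, raising the Casanovo cutoff to about 0.99 can bring a modest net gain in correct labeled peptides, which could not be predicted from principles.

The four genera can stand provisionally as recipients of cellulose carbon, while the other two remain unresolved. The core should rebuild and search at several cutoffs, including 0.99, inspecting which spectra change sequence. It should select the cutoff by total replicated labeled peptides matching plausible references, and only then recount each genus.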